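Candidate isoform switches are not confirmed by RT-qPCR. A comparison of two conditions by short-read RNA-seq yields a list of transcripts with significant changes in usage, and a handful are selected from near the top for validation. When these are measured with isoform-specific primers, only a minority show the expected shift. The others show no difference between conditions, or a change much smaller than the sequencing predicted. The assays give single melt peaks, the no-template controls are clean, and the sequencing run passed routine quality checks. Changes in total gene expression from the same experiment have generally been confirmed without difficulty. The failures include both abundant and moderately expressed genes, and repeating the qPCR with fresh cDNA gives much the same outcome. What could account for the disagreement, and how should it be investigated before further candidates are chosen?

Most likely, the top of the list contains false positives from uncertain read assignment between similar isoforms, which gene totals escape. Picking top hits also inflates effects. Check in this order:

- Inspect junction counts in IGV. Unsupported switches suggest ambiguous assignment or missing annotation. Requantify with Salmon bootstraps and an extended annotation, then use an uncertainty-aware test such as swish, or edgeR's diffSplice on counts divided by catchSalmon's overdispersions. Division offsets assignment noise, but can worsen satuRn's rankings and barely helps DRIMSeq. Its benefit varies, so check that your failed candidates drop in rank.
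- Map primers against all isoforms, since single melt peaks don't establish isoform specificity. Check efficiencies, and normalise to a shared region of the gene, because usage is a proportion.
- Compare gene body coverage between conditions, and model any 3' bias or batch effect.

Choose new candidates with junction support and consistent shifts above 10 to 15 percentage points. Test the sequenced RNA first, then independent samples. If disagreement persists, use targeted long-read sequencing.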